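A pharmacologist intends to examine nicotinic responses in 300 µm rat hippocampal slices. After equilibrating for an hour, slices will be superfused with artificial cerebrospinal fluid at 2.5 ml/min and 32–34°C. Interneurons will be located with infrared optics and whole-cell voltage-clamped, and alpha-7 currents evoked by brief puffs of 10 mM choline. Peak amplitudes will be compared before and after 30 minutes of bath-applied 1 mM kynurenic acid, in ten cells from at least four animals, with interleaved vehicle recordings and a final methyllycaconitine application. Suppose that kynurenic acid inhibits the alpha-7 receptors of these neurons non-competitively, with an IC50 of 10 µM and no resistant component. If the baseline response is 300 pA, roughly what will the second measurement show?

We can begin with the equilibrium arithmetic. At 1 mM we are at 100 times the IC50, so with a Hill slope near one, the fraction remaining is 1/101. Because inhibition is non-competitive, 10 mM choline cannot overcome it.

Does the drug actually reach the cell? With a rough tissue diffusion coefficient of 3 × 10⁻⁶ cm²/s, diffusion to the slice centre, 150 µm in, takes on the order of a minute or two. Visually patched neurons are usually shallower, and bath exchange adds only a few minutes. To leave even half the response, the local concentration would have to remain at 1% of the bath level after half an hour, which is implausible for this small, water-soluble molecule. Even a tenfold shortfall would leave only about 27 pA.

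Could the puff wash the inhibitor away? It may dilute it locally, but alpha-7 currents peak quickly, and substantial recovery would need both near-complete displacement and rapid unbinding before that peak. We might also lose current through rundown over 30 minutes, but the interleaved vehicle recordings will measure that.

Under the stated assumption, we expect roughly 3 pA, or about 99% inhibition, which will probably be indistinguishable from recording noise. Methyllycaconitine will have almost nothing left to block in treated cells, while it should abolish the response remaining in vehicle cells.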